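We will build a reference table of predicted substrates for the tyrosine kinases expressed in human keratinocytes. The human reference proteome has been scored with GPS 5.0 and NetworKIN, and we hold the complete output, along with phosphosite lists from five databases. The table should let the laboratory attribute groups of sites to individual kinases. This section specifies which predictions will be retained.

Thresholds will be chosen by measured overlap, separately for each predictor. Defaulting to the strictest would be unsafe, because GPS 5.0 tyrosine kinase sets grow more alike between 15% and 4% false-positive rate, even across distant families.

After restricting predictions to known phosphotyrosines, we will apply low, medium and high stringency (15%, 9% and 4% for GPS). For every kinase pair we will calculate the Jaccard index, J, as intersection size divided by union size. We will count kinases having any partner at J ≥ 0.5 and draw those pairs as a network coloured by family.

Top scores may converge on well-studied sites, although that explanation is unproven. We will therefore group sites by number of database listings and compare kinases per site, at high stringency, between adjacent groups using Kolmogorov-Smirnov tests. Rising counts will suggest study bias.

We will retain the threshold with the least overlap and acceptable coverage, starting from low for GPS and high for NetworKIN, whose loss of phosphotyrosines needs checking. Kinases that remain strongly overlapping will share one entry.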